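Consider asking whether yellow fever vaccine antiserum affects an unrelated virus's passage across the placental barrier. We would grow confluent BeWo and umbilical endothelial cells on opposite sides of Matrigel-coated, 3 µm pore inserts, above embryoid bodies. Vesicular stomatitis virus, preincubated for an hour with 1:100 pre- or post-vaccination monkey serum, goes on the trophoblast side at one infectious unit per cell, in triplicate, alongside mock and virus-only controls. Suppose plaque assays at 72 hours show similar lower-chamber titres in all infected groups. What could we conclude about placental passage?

A lower-chamber plaque assay measures infectious virus present at sampling, regardless of how it arrived or where it was made. To read it as placental passage, you need the barrier to remain intact and the titre to reflect how much crossed.

The first condition is very unlikely to hold. Vesicular stomatitis virus is rapidly cytolytic, and both trophoblast-derived and endothelial cells are susceptible. One infectious unit per cell nominally infects about 63% of susceptible cells initially, and progeny appear within hours. I would expect extensive damage within roughly one to two days. Once gaps open, 3 µm pores and a Matrigel coating will do little to retain virions under 0.2 µm long. Even a small breach would matter, given the amount of virus produced above it. Healthy mock inserts would not establish integrity in infected ones.

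Amplification compounds this. Infected endothelial cells can shed directly into the lower chamber, and the embryoid bodies can multiply whatever arrives. By 72 hours, even a tenfold difference in early crossing could disappear as cultures approach similar final yields. You would therefore expect similar titres whether the antiserum had no effect or substantially altered early passage. No effect is biologically plausible for an unrelated virus, but this endpoint cannot establish it.

You could conclude only that the antiserum did not detectably change the 72-hour yield, most likely in cultures whose barrier had been destroyed. To assess passage, sample during the first few hours and across the first replication cycle, without embryoid bodies and with a cell-free insert for comparison. Measure electrical resistance and fluorescent dextran leakage in the infected inserts, check the layers microscopically, and compare sera only at times when the barrier is demonstrably intact.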